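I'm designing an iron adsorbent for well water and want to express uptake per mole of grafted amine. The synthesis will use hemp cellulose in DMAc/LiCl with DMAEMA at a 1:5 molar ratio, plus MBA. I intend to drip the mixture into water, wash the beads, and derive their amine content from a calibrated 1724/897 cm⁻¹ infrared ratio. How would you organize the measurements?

Your denominator would mostly count separate PDMAEMA microgel, which this recipe produces and water washing leaves behind. Expect it to be ten to twenty times the value obtained after particle removal.

Before making beads, dilute fivefold with DMAc/LiCl, centrifuge for 10 minutes at 1,448 × g, and filter the supernatant through a 10–16 µm sinter. Precipitate that filtrate in water, then wash and dry it. Since attachment of the remaining polymer is unconfirmed, call it retained amine. Measure both amine content and iron uptake on this same separated solid.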